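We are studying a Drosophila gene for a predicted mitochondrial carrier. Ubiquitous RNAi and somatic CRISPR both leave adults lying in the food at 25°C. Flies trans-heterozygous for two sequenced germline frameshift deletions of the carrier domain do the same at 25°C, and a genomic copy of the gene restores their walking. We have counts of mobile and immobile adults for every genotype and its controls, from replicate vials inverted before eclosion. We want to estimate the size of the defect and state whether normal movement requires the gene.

**Basis for interpretation.** Matching RNAi and somatic CRISPR results can mislead when they are the only support for a generic phenotype, because unrelated side effects can each make flies immobile. Here, independent germline nulls show the same defect at the same temperature, and restoring the gene corrects it. We will therefore analyze the data as an ordinary loss-of-function result.

**Mobility.** For each vial, we will divide immobile adults by all eclosed adults of that genotype. We will fit a binomial model with genotype as a fixed effect and vial as a random effect. The primary comparisons are nulls against controls and rescued nulls against nulls, each reported with a 95% confidence interval. RNAi and somatic CRISPR will be compared with their own controls as supporting evidence.

**Viability.** We will compare total adult counts, including immobile flies, with Mendelian expectations and control crosses.

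**Reporting.** We will state that the gene is required for normal adult movement at 25°C. Running the reagents in the null background is unnecessary for this claim, since there is no disagreement between nulls and knockdowns to explain.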